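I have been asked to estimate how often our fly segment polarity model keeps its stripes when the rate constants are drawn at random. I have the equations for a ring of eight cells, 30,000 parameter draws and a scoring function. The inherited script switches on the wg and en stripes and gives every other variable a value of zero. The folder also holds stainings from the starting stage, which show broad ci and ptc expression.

Those stainings contradict the zeros. While the repressor CN builds up, WG can activate en in the wrong cells, so I could undercount successes roughly sixfold. For each draw, I will take one cell without EN or HH, set the derivatives of ci, CI, CN, ptc and PTC to zero, and solve with a root finder from several guesses. Those values go into every cell outside the en stripe, wg cells included. Since the size of the effect depends on the model, I will score both starts on identical draws.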